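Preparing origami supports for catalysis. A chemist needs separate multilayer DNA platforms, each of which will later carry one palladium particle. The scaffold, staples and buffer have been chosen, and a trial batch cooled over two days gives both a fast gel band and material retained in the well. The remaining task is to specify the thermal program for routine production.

A scaffold scatters more light as it gathers staples, which makes its folding window measurable. Denature at 67 °C and record intensity during 30-minute holds, one degree apart, going downward. Retain only the holds with large rises, each lasting until its plateau. In production, denature, run these holds and cool rapidly to 4 °C. A few hours often suffice, sometimes largely above 60 °C, whereas a long, warm tail appears chiefly to aggregate finished platforms. Some designs may need longer, and aggregates also scatter, so confirm the product by electrophoresis and imaging.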